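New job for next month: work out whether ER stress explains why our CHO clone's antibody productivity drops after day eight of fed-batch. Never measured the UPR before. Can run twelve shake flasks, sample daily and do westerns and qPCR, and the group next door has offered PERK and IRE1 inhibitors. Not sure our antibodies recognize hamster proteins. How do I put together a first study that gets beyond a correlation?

I'd test whether changing UPR signaling shifts the decline. First run three flasks, sampling daily, and confirm that productivity per viable cell falls. Measure spliced XBP1, BiP, CHOP and heavy and light chain transcripts with hamster qPCR primers. Use tunicamycin-treated cells to validate antibodies and find effective, nontoxic inhibitor doses.

Then run triplicates of vehicle, PERK inhibitor, IRE1 RNase inhibitor and the chemical chaperone TUDCA, starting on day six. Track titer, viability, glucose, lactate and ammonia.

UPR activation before the drop, plus rescue as TUDCA lowers those markers, supports causation. The inhibitors show which branch matters, though blocking IRE1 can itself reduce secretion. If the UPR stays quiet, investigate feeding or, if antibody transcripts fall, transgene expression.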